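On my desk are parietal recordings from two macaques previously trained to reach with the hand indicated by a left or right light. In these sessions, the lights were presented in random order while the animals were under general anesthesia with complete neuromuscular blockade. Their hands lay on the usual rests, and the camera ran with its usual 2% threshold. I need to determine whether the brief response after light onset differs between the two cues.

Early cue tuning can mislead when a waiting animal makes tiny, instruction-specific movements that pass the video threshold. There I would first try predicting the cue from each animal's residual motion. These monkeys were anesthetized and their muscles blocked, so they could not twitch in response to an instruction, and that check has nothing to find. I'll proceed normally: count spikes in a fixed post-onset window, subtract baseline, and compare cues with a permutation test within each monkey. I'll report any reliable difference as a sensory response to the lights.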